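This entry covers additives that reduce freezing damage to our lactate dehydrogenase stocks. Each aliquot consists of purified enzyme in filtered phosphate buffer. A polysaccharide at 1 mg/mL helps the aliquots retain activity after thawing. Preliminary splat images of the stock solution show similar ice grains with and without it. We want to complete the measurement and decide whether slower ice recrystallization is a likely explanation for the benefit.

Use the ordinary comparison of the solution with and without additive. That comparison can miss inhibition when an additive is assayed without cells and then used to freeze a cell suspension, because cells may alter its behavior. These aliquots hold purified enzyme in filtered buffer. The assay already represents what goes into the freezer, and groups containing cells are unnecessary.

1. Split one enzyme stock into two portions. Add polysaccharide to 1 mg/mL in one and an equal volume of buffer to the other, so that only the additive differs.
2. Release 6 μL from about 1.5 m onto a slide cooled to −78 °C. Rapid freezing produces a thin layer of small crystals.
3. Hold the slide at −8 °C for 20 minutes. Keep these conditions identical throughout, because both time and temperature affect coarsening.
4. Photograph under polarized light to distinguish the grains. Average the sizes of the ten largest in each field, and call this G.
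5. Collect at least three independent replicates, since fields from one drop do not capture variation between preparations.
6. Calculate G(with additive)/G(without additive) and its confidence interval. A ratio clearly below one indicates inhibition, while a wide interval spanning one leaves the question open.
7. Check growth over time by adding sucrose to 60% by weight to both solutions. Freeze 6 μL rapidly between slides, then photograph every two minutes for 50 minutes at −8 °C.

If the ratio stays close to one and the growth curves agree, record no detectable inhibition at the protective concentration under these conditions. It is then reasonable to investigate other explanations, such as direct stabilization of the protein.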